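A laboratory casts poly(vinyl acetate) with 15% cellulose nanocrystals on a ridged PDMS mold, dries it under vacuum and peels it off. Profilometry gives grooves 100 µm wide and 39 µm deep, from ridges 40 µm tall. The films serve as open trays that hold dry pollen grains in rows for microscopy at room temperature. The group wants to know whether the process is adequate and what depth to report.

Cast grooves in this composite copy their mold well and lose much of their depth only later, during soaking and thermal bonding.

**1. When is extra processing needed?**

Films destined for that sealing treatment should first be pressed on their molds at 90 °C for one hour.

**2. Does that apply here?**

No. These trays stay dry, unheated and open, with no roof to collapse.

**3. What should the group do?**

They should keep casting and peeling, and report the measured 39 µm, since profilometry describes the trays as they are used.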